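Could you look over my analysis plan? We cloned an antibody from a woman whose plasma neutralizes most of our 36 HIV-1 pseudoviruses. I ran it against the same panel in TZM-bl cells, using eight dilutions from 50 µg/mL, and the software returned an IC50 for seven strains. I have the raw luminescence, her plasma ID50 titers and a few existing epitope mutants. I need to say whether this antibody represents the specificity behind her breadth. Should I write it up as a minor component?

Look at the curves before you write that. Some antibodies neutralize only a fraction of each virus population. A curve that flattens at 40% never yields an IC50, however much antibody you add, so your software scores real activity as resistance. You could be dismissing the very specificity you want.

1. Convert luminescence to percent inhibition and fit y = T/[1 + (m/c)^h], where c is concentration, m is the midpoint and h is the slope. Leave the plateau T free. If several curves flatten near or below 50%, switch the entire panel to IC20. If the responding curves approach complete inhibition, keep IC50.

2. Calculate IC20 = m × [20/(T − 20)]^(1/h). This is the concentration giving 20% absolute inhibition. Count a strain as sensitive when T exceeds 20 and inhibition reaches 20% by 50 µg/mL, reproducibly and dose-dependently.

3. Validate the cutoff on all 36 strains at the same concentrations. An irrelevant antibody should give no IC20 values, and weak neutralizers should not become broad. If noise carries controls over 20%, raise the threshold above their scatter. Never adjust it to improve the plasma match. Support for this cutoff is thin, so these controls are essential.

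4. Compare the sensitive strains with those her plasma neutralizes, for instance at ID50 above 100. Calculate Spearman's correlation between IC20 and ID50, tying resistant strains at the least potent rank. A shared specificity predicts overlapping calls and a strongly negative coefficient, even with poor IC50 coverage.

5. Report each strain's maximum inhibition, plus breadth at IC20, IC50 and IC80.

6. Check that the mutants resistant to your antibody also lose sensitivity to her plasma.

If everything agrees, report support for a shared specificity. An antibody that plateaus below 50% cannot itself produce her ID50, so more potent relatives are a likely but unproven explanation. Make no claim of protection from IC20 breadth.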